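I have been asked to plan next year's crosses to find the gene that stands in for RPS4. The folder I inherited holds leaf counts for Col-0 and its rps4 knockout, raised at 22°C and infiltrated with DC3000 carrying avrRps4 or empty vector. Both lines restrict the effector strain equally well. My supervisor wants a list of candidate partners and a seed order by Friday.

First I need that comparison repeated with plants grown and infected at 24°C. Two degrees can take this knockout from resistant to fully susceptible while wild type holds, partly because Columbia's own SNC1 compensates only when cooler. Otherwise I could spend a year crossing on a false assumption of fixed redundancy.

Labs disagree about the effect, so I'll check it against a fresh 22°C set, scoring protection as empty-vector minus effector mean log10 counts. If only the knockout loses protection on warming, snc1 joins my order, and I'll test the crosses at both temperatures.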